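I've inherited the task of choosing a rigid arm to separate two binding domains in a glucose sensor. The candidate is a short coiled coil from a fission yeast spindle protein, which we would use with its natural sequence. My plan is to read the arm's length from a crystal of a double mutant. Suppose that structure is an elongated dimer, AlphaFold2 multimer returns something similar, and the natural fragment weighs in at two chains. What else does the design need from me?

It needs a length measured on the arm we'd actually use. My mass would be equally consistent with two straight helices or two hairpins, and my crystal would contain a different sequence.

The human TEX12 helical core is why this matters. Its wild type really is dimeric, but mutant crystals and AlphaFold2 multimer make it up to twice as long as it is in solution, with folding back the favoured explanation. Whether a yeast fragment shares that behaviour is an open question. If it does, our binding domains could end up far closer together than designed.

I'll begin by comparing the mutant and natural fragments at roughly 1 and 10 mg/ml, using size-exclusion chromatography with multi-angle light scattering. A mismatch in chain number at either concentration means that I stop using the mutant's overall fold. A match won't excuse me from the next experiment.

Most of my effort belongs in small-angle X-ray scattering of the natural fragment, with size exclusion in line. I'll request a Superdex 200 Increase 10/300 running at 0.5 ml/min and bring protein above 5 mg/ml. The signal has to come mainly from one species, so if the dimer dissociates I'll aim for about 30 mg/ml, provided it dissolves that well.

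For length, I'll use the maximum dimension of the distance distribution, P(r). For thickness, I'll fit ln[qI(q)] = constant − q²Rc²/2 over its linear stretch, with I the intensity and q the scattering vector magnitude. A cross-sectional radius, Rc, near 8–9 Å points to two helices, while 10–14 Å points to four.

Should it prove stubby and four helices thick, I'll fit folded-back models. Given an antiparallel tetramer model, I can cut that in half and bridge neighbouring helices with five-residue loops. That would describe its outline, and I'd then look for another arm. If length, Rc and the entire curve support the elongated dimer, I'll approve this one.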